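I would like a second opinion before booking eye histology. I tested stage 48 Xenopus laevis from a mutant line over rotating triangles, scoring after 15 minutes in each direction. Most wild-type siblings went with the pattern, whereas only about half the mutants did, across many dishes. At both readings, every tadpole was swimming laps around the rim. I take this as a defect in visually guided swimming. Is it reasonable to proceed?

Yes. Low following can mislead when well-fed tadpoles stay still and get counted as failures, which calls for a retest after a day without food. All of yours were swimming laps, so every animal had a scorable direction and inactivity cannot explain the gap. About half is what circling at random would give, and the siblings show that the stimulus works. Average the two readings for each dish, compare the genotypes with dishes as replicates, and go ahead with the histology to look for a cause in the eye.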